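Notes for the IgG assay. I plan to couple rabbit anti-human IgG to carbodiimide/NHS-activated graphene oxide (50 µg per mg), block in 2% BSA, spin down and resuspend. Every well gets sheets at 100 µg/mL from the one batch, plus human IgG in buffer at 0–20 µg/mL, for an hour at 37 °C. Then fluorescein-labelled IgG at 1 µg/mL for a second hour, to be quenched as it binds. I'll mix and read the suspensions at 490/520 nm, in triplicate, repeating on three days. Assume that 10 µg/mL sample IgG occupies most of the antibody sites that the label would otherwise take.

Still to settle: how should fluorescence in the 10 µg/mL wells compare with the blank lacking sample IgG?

The 10 µg/mL wells should be clearly brighter than the blank. The blank should give the lowest fluorescence of the series, with signal rising as sample IgG increases and levelling off as the sites fill.

In the blank, the antibody sites are all available, so labelled IgG is captured and held near the sheets, where it is quenched. At 10 µg/mL, sample IgG has had an hour to take most of those sites, so more label stays in solution and fluoresces. The amounts suit this. Complete coupling would give 5 µg/mL antibody, roughly 33 nM, and the active amount will be lower. The label is about 7 nM and the sample about 67 nM. Little of the bound sample IgG should be displaced during the second hour.

Graphene oxide at 100 µg/mL will also absorb and scatter some light at 490 and 520 nm, dimming even unbound label. Could that hide the binding signal? It would need to remove nearly all the light, or differ with sample IgG. Over a path of a few millimetres, a rough estimate of the loss is some tens of percent, which leaves nanomolar fluorescein readily measurable. Every well has the same concentration of sheets from one batch and is mixed before reading, so that loss scales the blank and sample by about the same factor. Energy transfer to the sheets works only over nanometres to a few tens of nanometres, too short to reach most free label, and the BSA block limits nonspecific sticking. The general dimming therefore lowers the absolute counts without changing the comparison.

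Plot each day's triplicate means relative to that day's blank. The fold increase will depend on how much label the blank captures and how efficiently it is quenched, but 10 µg/mL should sit near the upper plateau, with only a modest further rise at 20 µg/mL.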